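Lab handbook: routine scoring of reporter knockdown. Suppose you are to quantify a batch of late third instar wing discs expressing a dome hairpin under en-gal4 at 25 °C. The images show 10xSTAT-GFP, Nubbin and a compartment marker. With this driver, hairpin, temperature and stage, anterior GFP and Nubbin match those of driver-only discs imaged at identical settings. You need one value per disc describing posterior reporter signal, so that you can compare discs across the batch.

1. Use each disc's anterior compartment as its baseline. Untargeted tissue becomes unsuitable when extra Unpaired ligand raises its signalling, as happens in the posterior after anterior dome or stat92E RNAi. Here, the untargeted side already matches driver-only discs for both reporter and Nubbin under your conditions, so the ordinary internal comparison is appropriate.

2. Outline the two compartments using the marker channel. Drawing the boundary from GFP would let the result influence which cells you measure.

3. Use the same projection method and anatomical landmarks throughout. Reporter activity varies across the disc, so consistent regions keep the values comparable.

4. Subtract background from each compartment's mean intensity. An offset left in both measurements would pull their ratio towards one.

5. Divide corrected posterior intensity by corrected anterior intensity. Both come from one image, so brightness differences that affect the whole disc cancel.

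6. Record one ratio per disc, since the disc is the unit being compared. Report the individual posterior-to-anterior ratios with their mean and spread.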